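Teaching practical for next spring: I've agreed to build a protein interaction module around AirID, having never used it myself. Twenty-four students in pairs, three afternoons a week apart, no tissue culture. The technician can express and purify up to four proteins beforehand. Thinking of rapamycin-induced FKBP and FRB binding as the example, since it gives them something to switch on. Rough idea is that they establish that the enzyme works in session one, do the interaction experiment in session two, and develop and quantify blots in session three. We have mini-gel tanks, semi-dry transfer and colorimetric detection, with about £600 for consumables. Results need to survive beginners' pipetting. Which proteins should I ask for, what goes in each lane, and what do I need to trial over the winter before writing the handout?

Ask for His-tagged AirID-FKBP12, MBP-FRB, MBP and free AirID. Assess activity by partner labelling, since free AirID normally gives no detectable self-labelling even when active, so an enzyme-only test would look like failure.

1. In session one, dot-blot the complete reaction (fusion, MBP-FRB, rapamycin and biotin) with and without ATP.
2. In session two, run and transfer markers, the complete reaction, no rapamycin (DMSO), no ATP, MBP replacing MBP-FRB, free AirID replacing the fusion, and a prelabelled positive.
3. In session three, block with BSA, develop with streptavidin-alkaline phosphatase and BCIP/NBT, and quantify against Ponceau images taken beforehand.

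Start with 1 µM proteins, 2 µM rapamycin, 50 µM biotin, 1 mM ATP and 5 mM magnesium at 37 °C.

Over winter, trial 30 to 120 minute incubations, lower protein concentrations, frozen master mixes and week-long membrane storage. Check that MBP-FRB resolves from the fusion, which may itself become labelled. If labelling is slow, start reactions in session one. Keep volumes above 5 µl and prepare spare blots.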